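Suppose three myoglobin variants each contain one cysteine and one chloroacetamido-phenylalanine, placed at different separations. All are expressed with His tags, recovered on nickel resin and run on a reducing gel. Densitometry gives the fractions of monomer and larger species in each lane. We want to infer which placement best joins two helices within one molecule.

Each electrophile reacts within its chain, reacts with another chain, or stays open. Among those reacting, the stapled share is internal rate / (internal rate + interchain rate). That share ranks geometry only if preparation contributes little interchain reaction. His tagging with nickel purification can promote oligomers even at good sites, so remove that contribution first. Express without the tag, purify by cation exchange at pH 6, where thiols are less reactive, and incubate overnight at pH 8.5 to encourage closure. Then measure. Support for this effect is only qualitative, so check by comparing both preparations.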